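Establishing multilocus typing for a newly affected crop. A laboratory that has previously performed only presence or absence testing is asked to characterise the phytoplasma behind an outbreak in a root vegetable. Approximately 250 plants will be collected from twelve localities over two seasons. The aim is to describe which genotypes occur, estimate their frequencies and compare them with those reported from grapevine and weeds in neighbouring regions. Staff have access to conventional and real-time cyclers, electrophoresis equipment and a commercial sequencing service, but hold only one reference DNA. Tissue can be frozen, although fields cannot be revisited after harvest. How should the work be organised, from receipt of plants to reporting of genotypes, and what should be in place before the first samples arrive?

Organise the work around a pilot, followed by batch typing with a fixed marker set. Before samples arrive, validate extraction on the crop, separate pre-PCR and post-PCR areas, and agree allele names and reference sequences with neighbouring laboratories. Aliquot your reference DNA and request others, although sequencing makes a full panel unnecessary. If stolbur is likely, order two tuf primer systems, since the standard one (Tuf1f/Tuf1r, then fTufAy/rTufAy) can miss many infections in beet taproots. The pilot will show whether your crop behaves similarly.

Collect about ten plants per locality each season, spread across the field, recording coordinates, cultivar, symptoms and incidence. Include a few symptomless plants and nearby weeds, since you cannot return. On receipt, photograph each plant and freeze duplicate 1 g portions of root vascular tissue, ideally at −80 °C.

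Extract with CTAB, including blanks, and screen by real-time PCR with a plant control. Sequence 16S from about 20 positives across localities to establish the group. If it is stolbur, pilot tuf, stamp, secY and vmp1, then run the informative markers on all positives by nested PCR and bidirectional sequencing. If stamp amplifies but tuf is weak or absent, rerun the extract with the second system, fusAF1/tufBR1 followed by fusAF2/tufBR1. Retry other failures at 1:10 dilution before re-extracting, and confirm new alleles from an independent PCR.

Report genotype frequencies by locality and season with confidence intervals, listing mixed, partially typed and untyped samples separately. Ten plants will reveal only common local genotypes, so pool for overall estimates, allowing for clustering by field. Compare identical gene regions with the grapevine and weed data, remembering that tuf-b calls based on HpaII alone may include tuf-d, and deposit your sequences in GenBank.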